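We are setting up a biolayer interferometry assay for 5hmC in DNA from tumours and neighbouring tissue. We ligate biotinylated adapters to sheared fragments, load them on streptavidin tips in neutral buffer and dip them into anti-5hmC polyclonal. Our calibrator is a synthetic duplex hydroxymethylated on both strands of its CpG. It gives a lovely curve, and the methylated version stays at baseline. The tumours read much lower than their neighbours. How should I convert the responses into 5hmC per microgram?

Your calibrator presents every hmC opposite another hmC, while your tissue fragments, still double-stranded on the tip, also present it opposite mC or plain C. An antibody can bind hmC/hmC and hmC/mC yet scarcely touch hmC/C. A tumour that has lost methylation on the opposing strand could therefore read low with unchanged hmC. Your flat methylated control leaves this open, as mC can help recognition while giving no response alone.

Hold off on the conversion and work through this plan.

1. Order five duplexes of one sequence whose only CpG is hmC/C, hmC/mC, hmC/hmC, mC/mC or C/C. Put biotin on the hmC strand where there is one, and anneal with excess untagged partner. Unpaired strands on the tip could otherwise supply the signal.

2. Load all five to the same level. Add a tip with single-stranded hmC DNA to confirm antibody activity, and a DNA-free reference tip.

3. Run an antibody concentration series with nonspecific competitor duplex in the buffer. Subtract the reference and divide the response at a fixed time by the DNA loading signal.

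4. Set hmC/C beside hmC/mC at each concentration. This is the deciding comparison, because their hmC counts are identical. A gap, with mC/mC near baseline, means the partner matters. Do not count on more antibody to close it.

5. If there is a gap, abandon the duplex calibration, since no single factor corrects an unknown mixture of pairings. Fully denature samples and standards, load them as single strands and rebuild the curve, with nonimmune IgG as a control. You will give up information about pairing, which your question does not require.

The evidence for this preference is narrow, coming from one polyclonal and short synthetic DNA, and its mechanism is unknown. Step 4 tells you its size on your instrument, and is worth repeating with each new lot.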